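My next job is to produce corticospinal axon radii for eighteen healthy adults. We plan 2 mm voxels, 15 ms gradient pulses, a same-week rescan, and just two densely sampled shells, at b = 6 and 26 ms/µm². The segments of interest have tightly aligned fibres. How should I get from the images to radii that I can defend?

The only validation built in is doing the same thing twice. That measures what fluctuates, while a faulty assumption comes back unchanged and looks like reliability. I'm reminded of vesicle fusion assays, where replicates agree but exchanging the probes between the two vesicle populations can turn a strong signal weak. Dye transfer may contribute, but it takes the swap to reveal any problem.

My equivalent of a labelling orientation is the estimator. If I pick one, non-axonal signal could make the axons look too large, with convincing error bars.

Fortunately, these shells give both a spherical-mean (SM) and a spherical-variance (SV) radius. One axonal compartment demands that they agree, yet each can be repeatable with an offset between them. I can't just prefer SV because somas cancel from it: simulated glial processes push both up, usually SM further.

So I'll fit harmonics through order six with a Rician likelihood, average orders zero and two within segments to a signal-to-noise ratio around 100, and compute both radii. Lacking lower shells, I'll try parallel diffusivities of 2.0–2.6 µm²/ms. I want no paired offset, and concordance approaching that between scans. Failing that, I'll report two effective MR radii and mention glia only as a possibility.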